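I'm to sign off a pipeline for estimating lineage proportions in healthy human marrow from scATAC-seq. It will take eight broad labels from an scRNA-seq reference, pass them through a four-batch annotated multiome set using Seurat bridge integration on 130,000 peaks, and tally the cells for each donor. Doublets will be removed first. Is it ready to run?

I pause at how finely each cell is described. When few counts are spread over very many features, most zeros reflect chance, and a classifier may do better on sums than on the separate parts. Here most peaks will go undetected in any one cell, and each resulting mislabel moves a cell into the wrong lineage's tally.

In healthy marrow, gene activity scores can give lower error than peaks, even though the bridge needs no shared features and Seurat's method was designed for peaks. Probably the noise removed outweighs the enhancers lost.

So it needs one change. I'll count fragments over each gene body plus 2 kb upstream, with identical definitions and normalization for bridge and query. I'll keep the bridge, compute its ATAC reduction from that matrix, and project the queries into it. Since the evidence is narrow, I'll also use each batch as the bridge in turn and compare both inputs on the other three.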